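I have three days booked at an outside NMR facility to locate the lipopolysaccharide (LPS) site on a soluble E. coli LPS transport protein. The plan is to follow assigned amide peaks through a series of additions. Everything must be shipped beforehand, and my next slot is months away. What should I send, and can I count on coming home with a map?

Send purified smooth LPS, ideally laboratory-purified O157:H7, with matching buffer for control additions. Packing only rough LPS, which lacks O-antigen, risks a blank result for a true binder, even with detergent present.

No, a map isn't guaranteed. Smooth LPS at 0.8 mg/mL does give small, usable shifts with soluble LptC, monomeric LptA and their complex. However, that rests on one purified serotype, and superiority to rough LPS under identical conditions remains unproven. It is a workable first choice. If you have spare protein, titrating both forms in the same detergent-free buffer will show which suits it, though not why.

At the facility, collect an LPS-free reference and then add roughly 0.1 mg/mL. Divide each intensity by its reference value before going higher. Some proteins that bind membranes or sugars lose whole domains from the spectrum, and reducing the dose may not bring out shifts.

If that happens, report domain-level binding. If nothing changes throughout, arrange another assay before excluding binding. As long as peaks keep their strength, climb to 0.8 mg/mL and map clusters exceeding two standard deviations.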